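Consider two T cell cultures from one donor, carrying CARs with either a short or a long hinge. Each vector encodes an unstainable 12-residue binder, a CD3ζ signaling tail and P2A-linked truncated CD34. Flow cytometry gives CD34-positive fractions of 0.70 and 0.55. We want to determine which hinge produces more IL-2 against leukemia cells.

Equalizing CD34-positive counts is customary, but assumes comparable CAR per marked cell. Let f be the marked fraction and r the receptor per marked cell. Flow measures only f. Because the proteins accumulate separately, r can approach zero in one construct, mimicking a hinge effect.

On an anti-CD3ζ western blot of N cells, the unsaturated CAR band C scales with Nfr, and the loading control L scales with N. Therefore:

r ∝ C/(L × f).

Estimate this first, and equalize counts only if values are comparable. Otherwise, fix expression. The estimate covers total protein and has no validated threshold.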